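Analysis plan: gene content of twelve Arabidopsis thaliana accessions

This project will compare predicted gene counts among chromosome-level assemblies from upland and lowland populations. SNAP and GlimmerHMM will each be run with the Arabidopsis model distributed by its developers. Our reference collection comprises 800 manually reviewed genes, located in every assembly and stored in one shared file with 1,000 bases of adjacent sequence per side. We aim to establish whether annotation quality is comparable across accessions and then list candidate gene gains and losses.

Both programs will be run once per assembly, and the shared reference file will be retained.

Adjacent sequence length requires tuning when curated genes are used for training. It then shapes the intergenic model and can shift exon accuracy substantially, by different amounts in different programs. This project uses the developers' existing models. The reviewed genes enter only at scoring, so the sequence stored around them has no influence on prediction, and no comparison of lengths is scheduled.

All assemblies will receive identical repeat masking and program settings. Evaluation will be confined to the interval from each reviewed gene's start codon to its stop codon, as outside predictions may represent unreviewed genes. A correct exon must agree at both boundaries. For each program and accession, we will report the proportion of reference exons recovered, the proportion of predicted exons that are correct, and the proportion of genes reproduced in full.

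Accessions with unusually low scores will be inspected for assembly errors. Candidate gains and losses will then be checked by direct alignment between genomes.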